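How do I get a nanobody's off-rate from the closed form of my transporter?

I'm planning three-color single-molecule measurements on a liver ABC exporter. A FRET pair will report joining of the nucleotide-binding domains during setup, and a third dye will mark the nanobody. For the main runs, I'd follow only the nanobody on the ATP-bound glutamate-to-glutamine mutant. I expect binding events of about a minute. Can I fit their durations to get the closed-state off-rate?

That fit gives a closed-state rate only if the transporter stays closed during the events. The mutation achieves this in TmrAB, but adds no closed lifetime to tethered bovine MRP1 in room-temperature detergent, which reopens in around 30 seconds. If yours does likewise, your rate could mix departures from open and closed protein.

Use your FRET pair first to compare the mutant and vanadate-treated wild type against untrapped wild type. Vanadate needs checking too, since some transporters remain mostly open in it. Leave the ligands in the chamber, and use slower frames with weaker excitation so that recordings span several untrapped closed dwells. Calculate closed occupancy and dwell time for all three. Measure permanent bleaching apart from reversible FRET drops and correct the dwells for it. Report any molecules that never close, keeping them out of the fits.

Run the nanobody experiment on a candidate that is mostly closed, clearly longer-lived than untrapped wild type, and shut long enough to cover your binding events. If neither qualifies, don't call the fitted number a closed-state off-rate.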